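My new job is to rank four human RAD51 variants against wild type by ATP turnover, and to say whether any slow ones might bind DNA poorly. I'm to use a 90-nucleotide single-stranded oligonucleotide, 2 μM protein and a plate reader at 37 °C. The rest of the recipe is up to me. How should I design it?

The open choice is how much activator to add, and my instinct is to flood the reaction. That assumes the response flattens out. Plenty of responses turn downward instead, once the extra input starts doing something unwanted. I remember this from gene delivery by bacterial mating, where piling in donors can give fewer edited cells because repeated mating kills the recipients.

DNA would be my donors, and turnover my yield. If flooding costs wild type more than it costs the variants, my ranking gets squeezed together and I report real defects as normal.

On long ssDNA, that is a known hazard for RAD51. Wild type peaks, declines, and can end up resembling a variant nearly twofold slower. The reason isn't settled, and an oligonucleotide might just give a plateau, so I need the curves.

I'll centre on three nucleotides per protomer, which is 6 μM nucleotides, or about 67 nM of my 90-mer. Every protein gets ratios of 0, 1, 2, 3, 4, 6, 10 and 30, with 1 mM ATP, and I'll rank absolute rates near the wild-type maximum. A low peak at the same ratio, unrescued by more DNA, will point away from weak binding. For any that peak later, I'll recheck the concentration and measure binding separately.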